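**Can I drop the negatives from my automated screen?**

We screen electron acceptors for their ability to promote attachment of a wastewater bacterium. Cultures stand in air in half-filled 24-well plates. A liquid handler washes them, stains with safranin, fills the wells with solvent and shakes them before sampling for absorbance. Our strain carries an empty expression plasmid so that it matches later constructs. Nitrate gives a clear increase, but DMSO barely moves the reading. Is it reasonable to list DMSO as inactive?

Pause the robot before the solvent step on a repeat run first. Safranin stains both the collar of biofilm at the air–liquid boundary and the film on the oxygen-starved floor, and your program blends them. An anaerobic acceptor may act mostly on the floor, while an empty plasmid can greatly enlarge the collar.

When only the floor changes k-fold and it holds fraction f of the untreated stain, your instrument reports 1 + f(k − 1). With f = 0.1, a doubling appears as a 10% rise. A strong response can still show through, so detecting nitrate does not establish that you would detect DMSO.

Run the plasmid-free parent beside your screening strain, each with and without acceptor. Photograph the dried wells from underneath and at an angle that shows the walls, and score collar and floor separately. If collars are heavy, quantify floor staining under fixed lighting, excluding the well edge and subtracting sterile-well background.

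Not every plasmid necessarily does this, and the parent will show whether yours does. If collars are slight, keep using the automated totals. Otherwise, judge DMSO by the floor response.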